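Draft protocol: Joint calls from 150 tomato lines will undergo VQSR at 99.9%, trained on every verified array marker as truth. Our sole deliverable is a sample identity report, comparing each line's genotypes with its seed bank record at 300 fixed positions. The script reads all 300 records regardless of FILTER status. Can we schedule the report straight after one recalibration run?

Comments: Examples vouched for by one method are setting the pass mark for another. If the reads measure some markers badly, VQSR will accommodate them and probably pass extra false SNPs, and that may well happen here.

To affect a conclusion, though, the pass mark must determine which data are used. Recalibration writes scores and filter labels without changing genotypes, and your script reads the same positions whatever their labels. The report would be identical with any training list, so one run is enough.

1. Recalibrate with the full list as planned.
2. Compare genotypes at the 300 positions.
3. Issue the report on your proposed schedule.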